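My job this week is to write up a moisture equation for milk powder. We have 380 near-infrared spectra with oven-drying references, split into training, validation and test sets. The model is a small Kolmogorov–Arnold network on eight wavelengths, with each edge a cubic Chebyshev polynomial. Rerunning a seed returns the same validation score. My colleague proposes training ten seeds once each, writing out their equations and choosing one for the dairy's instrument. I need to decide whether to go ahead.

The usual approach takes one equation per seed and trusts the seed to reproduce it. Its flaw appears when the edges are B-splines that must be converted into elementary functions. Choosing those functions and fitting their constants can apparently enlarge tiny numerical differences, so a repeatable network can produce very different equations. That would call for repeated conversions within seeds, each scored against its network.

Our edges are cubic Chebyshev polynomials, though. The trained network is already a formula, and writing it out only means copying its coefficients and any scaling between layers. Nothing is selected or refitted after training. My colleague's plan is sound, and I'll follow it.

I'll start by mapping each wavelength's readings to [−1, 1] with x′ = 2(x − min)/(max − min) − 1, taking the limits from the training powders. Later readings outside those limits will be clipped and flagged. The instrument needs the same rule, so it belongs with the equation.

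Next I'll check by cross-validation within the training set that this basis predicts moisture well enough. Then I'll train the ten seeds once each, setting the seed before the weights are initialised, and save each equation at full precision. Differences among them will reflect ordinary variation from starting weights.

For each one I'll evaluate the written equation on the validation powders and note its accuracy and length. Its predictions should match the network's apart from rounding. A visible mismatch would send me looking for a copying or scaling mistake. Nested polynomials can get long, so I'll also make sure the instrument can hold the expression.

Finally, I'll pick the equation on validation results and score it once on the test set. The write-up will give its coefficients, input ranges, seed and test score, along with the median and range across seeds and any runs that failed.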